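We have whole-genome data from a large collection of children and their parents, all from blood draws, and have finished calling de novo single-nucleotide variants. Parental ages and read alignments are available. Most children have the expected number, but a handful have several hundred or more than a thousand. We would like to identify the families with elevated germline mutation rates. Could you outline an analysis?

These calls arise whenever a child's reads show an allele that neither parent's blood shows. New mutation does that, but so does inheritance from a parent whose blood is dominated by a clone that deleted the transmitted segment. Those inherited variants have fractions near 0.5, appear in the child's other tissues and phase to one parent, so routine validation accepts them. Suspect this first at counts near a thousand, although too few cases are known to set a cutoff. Check every outlier as follows.

1. Model the expected count as b0 + b1 × paternal age + b2 × maternal age, using identity-link negative binomial regression. With N trios, flag studentized residuals at P < 0.05/N on a t distribution with N − 3 degrees of freedom.

2. Plot each flagged child's calls across the genome. This step matters most, because true hypermutation is dispersed, whereas parental loss produces one regional cluster.

3. Inside a cluster, compare each parent's heterozygous-to-homozygous ratio with other samples. Seek lost heterozygosity and a few alternate reads in the same parent, including at rejected calls. Low depth suggests deletion, but copy-neutral loss should mislead you equally.

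4. If unsure, genotype another tissue from that parent, expecting heterozygosity. Many calls should also be known polymorphisms, unless you filtered those out.

5. Recount without the region. A remainder that fits the parents' ages gives no evidence of an elevated rate.

6. Set aside artifactual and poor-quality trios and fit again, since their counts can obscure real outliers.

Then phase the dispersed excesses and compare them with the normal paternal share of about 77%. A significant surplus from either parent suggests germline origin and calls for a review of signatures, preconception chemotherapy and biallelic repair defects. An even split with extra allele fractions under 0.4 favours postzygotic mutation, including a clone in the child's blood.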